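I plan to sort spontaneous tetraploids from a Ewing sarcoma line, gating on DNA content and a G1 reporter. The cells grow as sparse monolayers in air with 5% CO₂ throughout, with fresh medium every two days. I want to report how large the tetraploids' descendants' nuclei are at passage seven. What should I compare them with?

Diploids in G2 are the familiar worry in a tetraploid gate, but your G1 reporter deals with them.

Sorting now and measuring much later does resemble a design in which an earlier stress resurfaces. Experience can outlast its circumstances, as when mice housed alone learn fear less well after watching others, for unknown reasons. In this kind of culture, diploids sorted after severe hypoxia can gradually acquire enlarged nuclei, shrinking the apparent difference from tetraploids. But that takes a hypoxic episode, and your sparse, air-grown cells will have had none. Never-hypoxic diploids don't show that shift.

Use the obvious control, the diploid G1 fraction from the same sort. Grow it alongside the tetraploids, image both at passage seven, and report the ratio of median nuclear areas.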